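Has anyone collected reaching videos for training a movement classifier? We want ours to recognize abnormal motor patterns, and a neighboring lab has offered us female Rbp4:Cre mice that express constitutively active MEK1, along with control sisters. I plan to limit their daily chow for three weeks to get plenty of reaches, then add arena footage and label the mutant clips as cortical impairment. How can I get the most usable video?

Replace the three-week diet with a fast of only 2-4 hours before one 5-minute filming session each day. Rbp4:Cre recombines in the liver as well, so these mutants have enlarged livers, and even gentle ongoing restriction can end in sickness or death. The exact cause is unknown, and a weight cutoff may not protect them.

To encourage reaching, put sucrose pellets in their cages for a week or more, then spend two days on chamber familiarization and two on shaping. Give the sisters the same schedule, with unlimited chow outside the fast. This approach is not established for females or beyond five training days, so try a few animals at two hours first. Go longer only if they are well but reach too rarely. Look at body condition daily, and discontinue fasting and consult your veterinarian if any seem unwell.

Label the clips by genotype. Reduced arena movement may come from liver disease, so your classifier could learn to recognize a sick mouse. A cortical label needs support from a brain-restricted manipulation.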